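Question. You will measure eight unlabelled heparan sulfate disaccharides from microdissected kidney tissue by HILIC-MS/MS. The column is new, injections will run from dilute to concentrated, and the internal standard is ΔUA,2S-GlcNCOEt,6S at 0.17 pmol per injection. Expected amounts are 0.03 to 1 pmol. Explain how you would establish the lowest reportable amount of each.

Model answer. Carryover is the usual concern, but a new column and ascending order leave little opportunity for it. More relevant is that a reference compound stays constant while a closely similar target falls below it. Whatever the reference contributes to the target's signal must eventually dominate.

Here the reference differs from ΔUA,2S-GlcNAc,6S by one CH₂. Low amounts of that disaccharide would read high, and limits based on solvent noise would pass background off as kidney material.

The internal standard can raise this analyte's floor to about ten times the amount at which the others, including the trisulfated species, remain measurable. An impurity is suspected but not established. Limits must therefore come from spiked blanks.

Run these first, in replicate, varying the spike and adopting the smallest that gives precise areas. Fit the ratio of analyte to standard area against amount, with several levels between 0.025 and 0.25 pmol. Estimate detection and quantification limits as 3.3s/slope and 10s/slope, where s is the ratio's standard deviation in spiked blanks, and verify both with replicate low standards.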